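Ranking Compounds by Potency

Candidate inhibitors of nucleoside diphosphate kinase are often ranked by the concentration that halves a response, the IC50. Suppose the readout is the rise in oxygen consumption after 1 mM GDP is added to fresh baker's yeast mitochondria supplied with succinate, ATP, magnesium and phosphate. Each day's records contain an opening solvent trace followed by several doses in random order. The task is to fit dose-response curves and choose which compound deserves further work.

An IC50 depends on the control that defines full activity, and the opening trace is unsuitable. GDP can stimulate respiration about 2.3-fold once, then only about 1.25-fold for hours. Normalized to that first increment, even an uninhibited later sample appears about 80% inhibited. Potency is exaggerated, however the doses are randomized.

Reserve an untreated first trace for separate reporting. From 15–30 minutes later, repeat solvent traces until two consecutive increments agree within normal repeatability, taking each increment as the rate after GDP minus its baseline. Then intersperse doses and solvent controls in balanced order, replicate according to their scatter, and finish with solvent to confirm stability. Calculate:

Remaining activity (%) = 100 × treated increment / mean increment of the interspersed controls.

Fit these values against log concentration to obtain an apparent IC50. Sessions whose only control was the opening trace should be repeated before compounds are ranked. Do not rescue them with a fixed correction factor, because the drop's size is known from only one laboratory and strain. Measure the plateau in each preparation.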